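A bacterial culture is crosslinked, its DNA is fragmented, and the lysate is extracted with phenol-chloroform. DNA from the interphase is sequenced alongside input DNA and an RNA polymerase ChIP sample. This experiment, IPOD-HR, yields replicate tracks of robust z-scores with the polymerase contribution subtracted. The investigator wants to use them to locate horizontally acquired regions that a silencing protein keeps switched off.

A fragment contributes reads only if it collects at the interphase, so its score measures recovery. Protein binding often increases recovery, but some complexes are depleted, probably because they partition elsewhere, although that mechanism is unproven. A silencer coating several kilobases can therefore produce either a plateau or a trough, and no loosening of an enrichment threshold will find a trough.

The omission is easily overlooked. In *Vibrio cholerae*, positive domains are silent and look convincing, yet they are relatively GC-rich and enriched for metabolic genes. AT-rich acquired regions overlapping H-NS binding often score negative. It follows that both signs must be called.

1. Because domains are broad, smooth the z-scores over 256 bp and 512 bp.
2. Seed wherever the 512 bp track's median over at least 1,024 bp exceeds the 256 bp track's 90th percentile, or its 75th for loose calls. Extend while the median stays above threshold, stopping at zero crossings. These settings are starting points.
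3. Multiply the scores by −1, recompute thresholds, and repeat, keeping the classes separate.
4. Because subtracting polymerase can itself create troughs at active genes, require negative domains to be depleted in IPOD versus input before subtraction.
5. Require low polymerase occupancy or expression, replicate agreement, and adequate uniquely mapped input. Treat poorly mapped repeats as missing.
6. Before filtering on composition, compare each class with the remaining genome for AT content, mobile elements, and known binding sites, using permutations that preserve domain lengths.

The sign must be established for each organism and protocol, so inspect known silenced islands. If a silencer deletion exists, look for increased polymerase occupancy and transcripts within each wild-type domain, since only some may respond. Removing a protein that causes depletion should raise the score. Domains remain candidates until binding or deletion data support them.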